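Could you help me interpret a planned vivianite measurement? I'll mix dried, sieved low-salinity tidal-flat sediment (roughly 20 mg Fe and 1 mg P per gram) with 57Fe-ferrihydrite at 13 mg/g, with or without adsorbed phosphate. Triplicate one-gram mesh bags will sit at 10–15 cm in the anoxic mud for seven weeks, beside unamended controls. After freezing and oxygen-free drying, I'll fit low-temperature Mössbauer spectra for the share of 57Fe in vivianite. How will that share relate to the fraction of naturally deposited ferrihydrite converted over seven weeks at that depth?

Start with the amounts. Your 13 mg of ferrihydrite contains roughly 8 mg of Fe, against about 0.4 mg of native 57Fe per gram, so the spectrum will almost entirely report the added mineral. But the addition also raises total iron by about 40%, and readily reducible iron by much more, which changes the chemistry inside the bag.

Vivianite needs two phosphates per three irons. Converting roughly 140 µmol of added Fe would take about 90 µmol of P, while the sediment holds only 32 µmol, much of it unavailable. Even all of it would convert only about a third of the label, and any more must diffuse in. Naturally deposited ferrihydrite, present in smaller amounts, has much more phosphate and organic carbon available per iron atom, so the phosphate-free bags could understate its conversion.

Other effects push the opposite way. Adsorbed phosphate supplies the missing reactant exactly where iron is reduced, and a large iron addition can exhaust sulfide that would otherwise capture the Fe(II). The two treatments therefore need not bracket the natural value, and unamended controls cannot correct for this.

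Your share measures vivianite formation in an iron-enriched pocket of sediment and shows how phosphate affects it, but it cannot be read as the natural fraction converted. To approach that, add several lower doses, down to about 1 mg/g, at a realistic P:Fe ratio, subtract the native signal, and see whether the share levels off.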